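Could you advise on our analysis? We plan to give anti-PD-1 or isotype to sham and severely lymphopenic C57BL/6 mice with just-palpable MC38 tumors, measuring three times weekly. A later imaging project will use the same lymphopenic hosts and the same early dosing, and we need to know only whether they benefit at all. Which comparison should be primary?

An impaired host facing a mild challenge can look normal, because what it retains is sufficient. Early MC38 tumors can respond despite severe T-cell loss, so this design could mislead someone asking whether lymphopenia ever weakens blockade.

You are asking whether treatment works under exactly these conditions, though. If the remaining T cells suffice, that is a true yes, whatever would happen against a harder tumor.

Keep the design. Experience with MC38 differs between laboratories, so let your own curves establish the response, with shams as the positive control. Make antibody versus isotype within lymphopenic mice primary, testing treatment × time on log volume in a mixed model.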